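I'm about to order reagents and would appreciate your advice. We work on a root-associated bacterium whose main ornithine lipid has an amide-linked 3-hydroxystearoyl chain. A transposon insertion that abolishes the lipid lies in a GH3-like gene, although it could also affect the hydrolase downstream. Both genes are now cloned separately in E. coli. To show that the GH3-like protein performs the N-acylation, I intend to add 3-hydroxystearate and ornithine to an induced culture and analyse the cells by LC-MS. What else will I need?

Add palmitate, stearate, ATP and Triton X-100 to the order, and plan to break the cells before supplying substrates. Intact E. coli can give a blank result with a perfectly functional GH3-like protein. The cause is uncertain, though it may be too little free fatty acid, and your supplement would be turned into acyl-CoA on entry.

The plain acids matter because the finished lipid is an unreliable guide to the best assay substrate. Hydroxystearate alone could leave you with a barely visible peak.

First, prepare cell-free extracts from your expression strains and a vector-only strain, aiming for 1.5 mg/mL protein.

Second, disperse each of the three acids separately. Evaporate 10 µL of 200 mM acid together with 100 µL of 0.1% Triton X-100, add Tris buffer and sonicate for 20 minutes.

Third, bring each dispersion to 200 µL so that it contains 100 µL extract, 50 mM Tris at pH 8, 10 mM MgCl₂, 5–10 mM ATP and ornithine. I suggest 1 mem-free stock diluted to 1 mM ornithine as an untested first guess. Set up companion tubes lacking ATP, magnesium or fatty acid.

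Fourth, incubate at 30°C for 30–60 minutes, stop with 500 µL methanol and 250 µL chloroform, and carry through a Bligh–Dyer extraction. Merge the organic layers of several replicates.

Fifth, look for a neutral mass equal to acid plus ornithine less 18.011. Expect [M−H]⁻ at 369.312 from palmitate, 397.344 from stearate and 413.338 from hydroxystearate. Check the last reaction for diacylated material as well, because the host extract may add another chain. Real product should be absent with vector alone and much reduced in each omission tube.

Finally, include the hydrolase extract in a hydroxystearate reaction. Mature lipid should predominate if that protein is the O-acyltransferase. An in-frame deletion would then resolve your transposon ambiguity.

These conditions are based on a single enzyme, so check your protein's preferences by varying the chain and amino acid.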